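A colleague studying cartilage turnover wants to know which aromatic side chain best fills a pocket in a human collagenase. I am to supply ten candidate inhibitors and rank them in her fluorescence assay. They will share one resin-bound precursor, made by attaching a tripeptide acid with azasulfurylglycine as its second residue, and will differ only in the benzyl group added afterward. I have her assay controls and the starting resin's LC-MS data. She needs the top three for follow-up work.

Ordinarily I would couple, see a negative Kaiser test and move on, but here that could leave me ranking truncated peptides. With its sulfonyl-bound hydrazide nitrogen unsubstituted, the activated fragment may mostly donate its first residue, losing the very site I mean to vary.

Her ranking thus depends on blocking that nitrogen with Fmoc. I will prepare the tert-butyl ester with an Alloc N-terminus and react it with Fmoc-OSu and sodium carbonate (1.2 and 1.4 equivalents) in aqueous dioxane, allowing 1 hour at 0 °C and 18 at room temperature. Chromatography and 90 minutes in 1:1 TFA/dichloromethane provide the acid. That goes onto the resin over 18 hours in DMF with diisopropylcarbodiimide and HOBt, all three at 1.25 equivalents. After acetic anhydride capping, 20% piperidine in DMF (twice for 30 minutes) reopens the site for benzylation.

How much deletion occurs outside the one known peptide family is uncertain. I will confirm the full-length precursor by LC-MS and assay only purified, monoalkylated products.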